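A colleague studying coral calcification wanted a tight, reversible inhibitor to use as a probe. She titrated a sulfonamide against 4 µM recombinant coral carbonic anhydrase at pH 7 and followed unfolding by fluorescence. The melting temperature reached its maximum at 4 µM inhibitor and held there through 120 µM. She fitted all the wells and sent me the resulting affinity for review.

Such shifts arise because ligand stabilizes the folded enzyme, and at equilibrium extra ligand keeps raising Tm. A curve that stops at one equivalent departs from that model, possibly because release is slow. Her fit accommodates the surplus inhibitor by weakening the affinity, perhaps by an order of magnitude.

I would have her quantify active enzyme, Pt, and sample closely from 2 to 8 µM. She should then make Lt = (Ku − 1)(Kd + Pt/(2Ku)) pass through the inhibitor-free Tm and the earliest saturated point, leaving later wells out. Here Lt is total inhibitor, and Ku and Kd are the unfolding and dissociation constants at Tm. Unfolding parameters stay fixed, as does the binding enthalpy used to reach her reporting temperature.

The approach rests on limited work with carbonic anhydrase IX, so coral needs its own check. She should weaken binding at pH 5, using unfolding parameters for that buffer, and compare intrinsic constants, Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]. The pKa values belong to her sulfonamide (pKs) and the coral enzyme's zinc-bound water (pKz). A gap much beyond twofold leaves the affinity unsettled.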